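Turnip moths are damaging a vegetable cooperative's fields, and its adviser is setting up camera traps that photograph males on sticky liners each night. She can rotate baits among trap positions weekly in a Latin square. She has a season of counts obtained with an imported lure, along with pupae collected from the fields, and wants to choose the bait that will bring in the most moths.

Most people would first compare a few catalog lures and keep the winner. To see what that misses, write the expected count as

μ = N × q × a,

where N is the number of males nearby, q is trap efficiency, and a is the probability of approaching the bait. Rotation balances position and week, and identical traps share q, so the ratio of catches estimates a₁/a₂.

That ratio only ranks the baits offered. Males generally respond well to their own population's signal, and signals vary geographically. If every product copies a foreign blend, every a may be small, and no amount of replication will raise it.

The candidates must therefore start from local emissions. Rear the pupae, analyze what calling females release, and formulate a match. Because an extra compound can lower a, also prepare that blend with and without any standard ingredient that is scarce locally. Only this pair isolates the ingredient's effect.

Rotate these alongside the imported lure. Fit a Poisson model, log μ = bait + position + week, checking overdispersion. Exponentiated bait differences estimate the gain, which chemistry alone cannot predict.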